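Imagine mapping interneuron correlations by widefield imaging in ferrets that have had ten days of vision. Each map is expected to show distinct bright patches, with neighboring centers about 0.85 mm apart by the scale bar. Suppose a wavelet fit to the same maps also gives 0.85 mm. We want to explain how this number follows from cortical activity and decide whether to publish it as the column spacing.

The telling detail is that the fitted wavelength equals a distance visible between patch centers.

Assume, as a local idealization, that activity on trial t is a wave of period d whose phase varies uniformly across trials:

A(x, t) = cos(2πx/d + φ(t)).

Multiply the activities at two points separated by r, average over trials, and divide by the variance. The phase disappears, leaving

C(r) = cos(2πr/d).

Two consequences follow. Correlation peaks at r = 0, d, 2d and so on, so adjacent patch centers lie d apart. A wavelet also overlaps this pattern best when its crests align with those peaks, so its wavelength is approximately d. The scale bar and the fit thus measure the same quantity.

Trouble arises with diffuse maps, such as evoked interneuron maps at eye opening. Their fitted value resembles the approximately 0.9 mm returned by a uniformly filled region, and cannot be read as spacing. But a uniform map has no patch centers, so it could not produce the agreement supposed here.

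Average the best wavelengths within each ferret as usual, and publish 0.85 mm as the spacing.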